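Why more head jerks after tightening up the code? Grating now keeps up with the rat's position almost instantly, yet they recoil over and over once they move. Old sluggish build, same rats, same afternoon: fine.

You probably removed damping that the old build provided by accident. Each head movement now shifts or expands the stripes abruptly, like something looming, so the rat recoils and moves them again. I'd try these in order:

1. Freeze the grating's center. If the recoils stop, the position updates are responsible. If they persist, check for tearing and uneven frame timing.
2. Keep the fast code but average the position over about 0.7 seconds. That's a starting guess, so lengthen it with live rats until the bouts stop. Avoid deadbands and speed-adaptive filters, which let sudden jumps through. Score from unsmoothed tracking.
3. Test a dummy head. Shimmer at rest means tracking noise, while overshoot suggests excess gain or prediction.
4. Anchor the grating between the ears, since the snout swings with every turn.

If that fails, recenter only between trials, or collect data on the old build.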